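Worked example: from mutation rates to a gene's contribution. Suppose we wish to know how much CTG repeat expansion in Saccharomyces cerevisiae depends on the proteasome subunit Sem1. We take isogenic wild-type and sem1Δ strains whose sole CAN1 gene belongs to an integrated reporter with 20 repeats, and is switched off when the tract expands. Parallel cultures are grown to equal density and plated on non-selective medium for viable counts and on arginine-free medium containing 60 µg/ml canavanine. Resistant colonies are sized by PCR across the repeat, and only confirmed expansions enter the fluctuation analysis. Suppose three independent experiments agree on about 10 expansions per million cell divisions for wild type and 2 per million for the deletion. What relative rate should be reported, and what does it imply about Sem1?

The arithmetic gives 2 divided by 10, but if that turned out to be wrong, where would I look? Non-selective plates establish viability, and PCR establishes that the colonies counted carry expansions. Neither sees a cell that expanded its tract and then failed to form a colony on canavanine. That deserves thought because canavanine produces misfolded proteins, which proteasome mutants clear poorly, so the deletion might lose true expansions at the selection step.

How large would that loss need to be? To create the whole difference, sem1Δ cells with expansions would have to plate at only about a fifth of the efficiency of their wild-type counterparts. Merely forming smaller colonies would not do it, provided they were counted.

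I then ask whether the drug reaches those cells. Canavanine enters mainly through the Can1 permease, and the reporter holds the only copy of CAN1. Once expansion switches it off, the main entry route is gone, and on ordinary ammonium-based medium the general amino acid permease is largely repressed. Hypersensitivity in cells that import canavanine therefore says little about cells that exclude it. Residual expression from borderline expansions, or permease inherited by very recent mutants, could cost some colonies, but losing four fifths seems unlikely when the reporter is switched off as described. Plating established expansion isolates of each strain with and without canavanine would test recovery directly, and I would expect it to be similar.

I would report a relative rate of 0.2 for sem1Δ, which is a fivefold or 80% reduction. This implies that Sem1 promotes expansion of this 20-repeat CTG tract, with about four fifths of the wild-type rate depending on it, directly or indirectly, and the remainder occurring without it. Because Sem1 also serves in other complexes, assigning the effect specifically to the proteasome would take additional proteasome mutants.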